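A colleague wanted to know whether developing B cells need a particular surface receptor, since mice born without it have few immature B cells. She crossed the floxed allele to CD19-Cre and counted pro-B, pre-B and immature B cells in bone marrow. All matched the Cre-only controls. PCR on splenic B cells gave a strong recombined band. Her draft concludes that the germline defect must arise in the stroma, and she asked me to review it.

A cell keeps a protein until the gene has been excised and the existing message and protein have decayed or been diluted, which can be several stages after the Cre promoter turns on. CD19-Cre generally deletes less completely in marrow precursors than in splenic B cells. Her splenic band therefore cannot show that the receptor was missing when the precursors needed it. I recommended the following work.

First, she should measure excision separately in pro-B, pre-B, immature and mature cells. A reporter within the floxed allele is best, and quantitative genotyping of sorted cells will otherwise do.

Second, and most importantly, she should stain for the receptor at those stages. The fraction left is (deleted-cell fluorescence − background) / (same-stage control fluorescence − background). Without a reporter, her measurement will mix deleted cells and escapees, so she must read it beside the genotyping. A germline-like defect is expected only if most cells lose the protein before the affected transition.

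Third, she should follow deleted and undeleted cells within each animal. If the deleted proportion declines as cells mature, escapees may be filling the compartment. If it climbs, deletion is probably continuing and being tolerated.

Fourth, she should measure a downstream target and, if possible, signalling after adding ligand. A reduced target indicates some effect on the pathway, but need not mean that cells will be lost.

Finally, she should analyse young germline knockouts in parallel and consider an earlier driver such as Mb1-Cre, validated in the same way. The germline defect alone does not identify the responsible cell type, so the stromal claim would need reciprocal marrow chimeras.

Her allele may prove to excise quickly and her protein to be short-lived. Until she knows, the draft should say only that B cell development tolerates the loss this cross produces.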